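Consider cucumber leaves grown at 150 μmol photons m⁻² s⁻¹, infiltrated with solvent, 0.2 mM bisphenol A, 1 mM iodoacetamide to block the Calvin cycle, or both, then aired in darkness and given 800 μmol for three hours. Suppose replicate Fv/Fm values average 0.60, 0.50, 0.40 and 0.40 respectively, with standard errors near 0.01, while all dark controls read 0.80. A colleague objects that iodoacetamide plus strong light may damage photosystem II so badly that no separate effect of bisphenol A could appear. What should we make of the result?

Your colleague's objection depends on how much photosystem II remains to be lost. Absorbed light goes into photochemistry, heat or fluorescence. Blocking the Calvin cycle removes the main electron sink, diverting electrons to oxygen and impairing repair, so damaged centres accumulate and variable fluorescence falls. That can take Fv/Fm close to zero, and 0.40 leaves plenty of room. Bisphenol A alone lowers 0.60 to 0.50, so an independent effect should give roughly 0.30 to 0.33 in combination. That gap is about five or more times the standard error of the difference.

Could the measurement itself have a floor at 0.40? Fluorescence comes mainly from the upper cell layers, with some contribution from shaded, healthier chloroplasts below. Those could soften the decline, but light falls off gradually through a leaf, so extra damage should still register. Reversible quenching also lowers Fv/Fm, but the usual dark adaptation removes most of it, and the remainder would have to cancel the extra damage almost exactly. The dark controls at 0.80 show that neither infiltration nor the chemicals lower the reading without light.

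The lack of an additional effect is therefore informative, and masking by severe damage is unlikely. Bisphenol A worsens photoinhibition through a route that overlaps with that of iodoacetamide, most plausibly by restricting carbon assimilation and thereby compromising photosystem II repair, with no sign of independent direct damage. These data do not identify its molecular target within that route.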